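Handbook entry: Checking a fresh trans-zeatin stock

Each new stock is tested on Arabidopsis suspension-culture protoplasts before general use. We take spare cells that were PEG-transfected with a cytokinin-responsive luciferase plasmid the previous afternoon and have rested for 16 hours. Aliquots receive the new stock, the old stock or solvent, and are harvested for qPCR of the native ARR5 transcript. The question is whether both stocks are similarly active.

Native cytokinin targets remain inducible after an overnight rest. That delay compromises luminescence readings, probably because luciferase accumulates beforehand. This check measures endogenous RNA, so keep the 16-hour schedule.

1. Treat replicate aliquots with either stock at 1 µM, or matched solvent, so that doses are comparable.
2. Harvest after equal exposures, because transcript levels change quickly.
3. Subtract a stable reference gene's Ct from the ARR5 Ct to correct for input.
4. Calculate 2^(−ΔΔCt) against solvent, assuming efficient amplification. Accept the new stock if both induce clearly and agree within replicate scatter.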